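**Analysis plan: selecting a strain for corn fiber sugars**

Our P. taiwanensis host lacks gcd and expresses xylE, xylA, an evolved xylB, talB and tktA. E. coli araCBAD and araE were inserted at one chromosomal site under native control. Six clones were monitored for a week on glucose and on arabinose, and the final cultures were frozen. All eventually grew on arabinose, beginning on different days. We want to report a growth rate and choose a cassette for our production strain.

The main question will be whether the cassette contains something harmful. In this background, araE can impair arabinose growth even in single copy under its own promoter, while araCBAD alone supports good growth. Simply averaging the late curves could report the rate of mutants, and raising expression could deepen the defect.

1. **Verify the host.** We will confirm the gcd deletion and xylose module, because our expectation depends on that background.
2. **Separate lag from rate.** For each curve, we will record the delay and fit the exponential slope of ln(OD) against time. Rates following late, uneven starts will not be assigned to the original construct. Normal glucose growth will not clear a cassette that arabinose induces.
3. **Retest the cells that grew.** We will streak each late culture and grow single colonies on 24 mM arabinose beside the unevolved strain. A prompt start after purification will suggest a heritable change. One batch can supply enough selection.
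4. **Sequence independent isolates.** We will examine the cassette first. Recurrent stops or frameshifts in one gene will argue for removing it. For missense changes, we will delete the gene to learn whether it is still required, since a needed enzyme may have been tuned down.
5. **Rebuild in the unevolved parent.** This is the decisive test. We will integrate araC and araBAD with their native divergent promoter region, omitting araE and its promoter. Any other recurring change will be rebuilt separately.
6. **Decide.** We will accept the explanation only if both lag and rate match the evolved isolates. We will then report the rebuilt strain's rate and transfer its module.

Other laboratories' results are mixed, so we will run both cassette versions side by side. Excess AraE expression is a likely but unmeasured cause, and the existing uptake route is unidentified. If the minimal cassette fails at our working sugar concentration, we will try graded, weak transporter expression.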